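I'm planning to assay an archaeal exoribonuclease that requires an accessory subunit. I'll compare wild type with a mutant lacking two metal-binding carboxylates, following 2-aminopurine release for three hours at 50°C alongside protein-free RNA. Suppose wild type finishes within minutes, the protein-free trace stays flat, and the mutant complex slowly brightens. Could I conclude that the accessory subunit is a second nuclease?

Heat damage to the RNA would show in the protein-free sample, so you could dismiss that. But your argument works by elimination, and the first candidate has been eliminated only on paper. An impaired active site may retain a trickle of turnover, which adds up over hours. If yours does, you would credit the accessory protein with chemistry performed by the mutant.

That is only a possibility for your enzyme, but the same question remains open for SARS-CoV-2 nsp14 D90A/E92A. When its partner nsp10 is present, it can release penultimate 2-aminopurine slowly after a lag. Other laboratories find it inactive by FRET or gel, even with plenty of protein, and the difference has no established explanation.

Measure your mutant's activity before invoking either a second nuclease or a contaminant. Prepare the two subunits separately, and test the accessory protein, the mutant and wild type singly, then in pairs at the same concentrations. If the accessory preparation alone gives a comparable rise, suspect a co-purifying RNase first, and do likewise for the mutant alone. If brightening requires the pair, residual catalysis is supported, although traces of wild type could mimic it. Use a gel to check whether those same preparations actually shorten the RNA.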